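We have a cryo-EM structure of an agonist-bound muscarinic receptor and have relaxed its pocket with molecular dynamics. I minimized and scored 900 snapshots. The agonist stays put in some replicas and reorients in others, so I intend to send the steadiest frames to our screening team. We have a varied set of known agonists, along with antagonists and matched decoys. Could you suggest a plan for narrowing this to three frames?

Sending only steady frames would mistake pose retention for screening ability. Library compounds meet an empty cavity, and a reoriented agonist may have shaped a useful one. A faithful frame can screen worse than your cryo-EM model.

1. Retain about 25 frames by summing normalized docking and protein-quality scores equally, regardless of drift.

2. Build per-residue interaction fingerprints covering hydrophobic, aromatic, ionic, and hydrogen-bond contacts. Cluster hierarchically at a Jaccard distance of about 0.6.

3. Advance each cluster's best frame, including singletons and frames that have lost the aspartate salt bridge.

4. Dock agonists, antagonists, and decoys into these and the cryo-EM model, taking the best of three runs.

5. Plot agonist recovery against the square root of false-positive rate, separately for decoys and antagonists. Convert the area A to 100 × (A − 1/3)/(2/3), so that chance scores zero.

6. Send the strongest structures covering your desired chemotypes, including the original if it qualifies.

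The supporting evidence is limited and comes from refined crystals, so check your selection with agonists withheld from step 4.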